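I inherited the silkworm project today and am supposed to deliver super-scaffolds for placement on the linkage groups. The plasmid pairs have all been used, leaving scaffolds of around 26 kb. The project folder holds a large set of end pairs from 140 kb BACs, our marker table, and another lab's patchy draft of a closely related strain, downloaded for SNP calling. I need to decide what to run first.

Dividing 140 by 26, I see that each BAC reaches about five scaffolds along. Even abundant pairs could leave neighbors in separate, interwoven chains padded with false gaps. I must get shorter links first.

That patchy draft can provide them, since it mostly breaks where ours doesn't. I'll check collinearity against our markers, align the two, and join our scaffolds wherever unique anchors put them consecutively on one of theirs, with two pieces of evidence each. I'll borrow order and orientation but no bases, keeping our SNPs real. The BACs go in afterward.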